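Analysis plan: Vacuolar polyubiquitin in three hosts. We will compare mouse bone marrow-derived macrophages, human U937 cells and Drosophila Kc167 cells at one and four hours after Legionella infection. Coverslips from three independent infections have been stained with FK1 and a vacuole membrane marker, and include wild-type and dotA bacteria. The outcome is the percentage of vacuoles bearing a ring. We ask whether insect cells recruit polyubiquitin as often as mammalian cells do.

A ring is recorded only when it outshines nearby cytosol, which FK1 also labels, so bright cells can score falsely low. Intact mouse macrophages and U937 cells usually yield about 55–80% positive wild-type vacuoles. Because masking is disputed in U937 and unconfirmed in Kc167, the analyst must check each host.

We will score intact cells provided wild type clearly separates from dotA. If cytosolic staining obscures wild-type rings, we will label that result not reliably assessable and repeat the comparison in all hosts, staining vacuoles isolated from postnuclear supernatants.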